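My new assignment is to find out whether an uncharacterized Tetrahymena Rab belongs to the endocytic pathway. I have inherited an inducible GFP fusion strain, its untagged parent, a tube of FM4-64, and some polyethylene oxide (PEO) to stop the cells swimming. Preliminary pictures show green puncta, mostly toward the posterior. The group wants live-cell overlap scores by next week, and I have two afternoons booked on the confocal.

Cell selection will matter most. Immobilized cells can look healthy while developing apparent multivesicular phagosomes that fill with FM4-64, increasingly so on older slides and especially in PEO. If those held half the dye and none of my Rab, my dye score would halve. If they carried the Rab or autofluoresced, it could rise. These are only predictions, so I need my own checks.

First, I will find the weakest induction that shows the pattern and give the cells two hours in 0.2% yeast extract with 0.003% iron EDTA to reduce food vacuole autofluorescence. I will label for five minutes with 5 µM FM4-64, pellet, resuspend, and mix 1:1 with 6% PEO (900 kDa) immediately before mounting.

One slide will be a pilot. I will watch for phagosome-sized red bodies enclosing smaller vesicles, learning to tell them from ordinary food vacuoles and normal posterior endosome clusters. Then I will write down my exclusion rule and retire later slides before the age at which affected cells become common. Endosomal Rabs show overlap within ten minutes, so I can start early and remount often.

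The essential step is to search each cell from top to bottom in the dye channel, with GFP hidden so that it cannot sway me. Only cells with few or no such bodies get captured and quantified. Masking the bodies is less safe, because other trafficking might also be disturbed. I will log every rejection and the slide's age.

I will acquire both colors simultaneously in single planes and threshold each separately to keep bright structures. Each channel's score is its summed intensity where the masks coincide, divided by its summed intensity within its own mask.

Finally, I will plot scores and rejection rates against slide age. If scores drift, comparing fresh and old mounts at equal times after labeling will separate mounting effects from dye transport. I will also compare rejections with the parent strain. Bodies present from the outset in only one strain could be a real phenotype, which I would report.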